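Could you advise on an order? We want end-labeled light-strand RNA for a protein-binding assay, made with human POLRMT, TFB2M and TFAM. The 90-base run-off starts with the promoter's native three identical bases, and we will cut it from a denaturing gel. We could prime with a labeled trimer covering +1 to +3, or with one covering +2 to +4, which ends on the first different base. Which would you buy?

Most people would fret about TFAM carrying over into the binding assay, but your denaturing purification deals with that.

I'd think harder about choosing between very short primers on a repeat by how they pair on paper. A drawing shows where an oligonucleotide can sit, but says little about whether a polymerase will use it. Your second candidate looks as though its last base would lock it in register, yet it primes poorly at this promoter. Since only primed RNA carries your label, you should expect less usable probe from it, though I can't say how much less.

Buy the +1 to +3 RNA trimer and label it on the 5′ phosphate. It is extended efficiently and specifically despite being a homopolymer, and why it does so much better is unknown. Don't economise with the dinucleotide, which is the one that slips or makes a dead end. Run a pilot with all four unlabeled NTPs, confirm the 90-base product, and raise the primer until yield levels off before scaling up.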